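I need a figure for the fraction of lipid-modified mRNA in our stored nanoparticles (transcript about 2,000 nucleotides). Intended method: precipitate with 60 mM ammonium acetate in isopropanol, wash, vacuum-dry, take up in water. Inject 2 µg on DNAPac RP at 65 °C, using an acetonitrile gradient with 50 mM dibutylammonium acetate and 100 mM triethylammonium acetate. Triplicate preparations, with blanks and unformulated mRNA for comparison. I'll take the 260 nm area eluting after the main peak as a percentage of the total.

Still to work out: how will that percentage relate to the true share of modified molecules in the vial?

Let's start with what the detector counts. Absorbance at 260 nm follows the bases, and one or a few lipid adducts barely change the absorbance of 2,000 nucleotides. A lipid tail does add substantial retention under these ion-pairing conditions, carrying the whole molecule later. For transcripts of equal length, area fraction therefore tracks molecule fraction.

Now we should ask whether handling could create a late peak. Precipitation and drying can make RNA associate, and residual ionisable lipid could cling to it. But isopropanol and the wash remove most free lipid, while 65 °C, acetonitrile and a large excess of competing alkylammonium ions disrupt base pairing and noncovalent lipid binding. To add five points, 100 ng of our injection would have to stay associated through all that, which is unlikely. Taking the unformulated mRNA through the same workup shows us the background from handling and tailing.

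We could also lose modified molecules preferentially in the alcohol or on the column. However, a few lipids on roughly 650 kDa of polyanion hardly alter its precipitation, and a gradient that runs far enough should elute them. Substantial loss would require much heavier modification than we would ordinarily expect from storage.

So we expect the late-area percentage, after allowing for the control's small background, to approximate the true share of mRNA molecules carrying at least one lipid adduct, provided the RNA is largely intact. A reading of 20% means about one transcript in five is modified, with the fraction of modified nucleotides being far smaller.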